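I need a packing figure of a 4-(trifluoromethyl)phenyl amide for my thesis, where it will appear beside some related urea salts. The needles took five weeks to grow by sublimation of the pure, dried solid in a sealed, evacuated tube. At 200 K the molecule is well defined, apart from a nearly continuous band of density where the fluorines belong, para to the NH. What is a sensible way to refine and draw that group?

Refine two staggered sets of fluorines with complementary occupancies, and draw the major set. Restrain the C–F bonds to about 1.33 Å, keep the angles and displacement parameters similar, and mention the disorder in your caption.

Five weeks would matter for a related basic salt sitting in aqueous ethanol, because its aryl CF₃ could become COOH and be mistaken for disordered fluorine. Your needles grew from dry vapour, without the water that reaction needs. The band simply reflects a CF₃ turning about its bond, so you can proceed without further analysis.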